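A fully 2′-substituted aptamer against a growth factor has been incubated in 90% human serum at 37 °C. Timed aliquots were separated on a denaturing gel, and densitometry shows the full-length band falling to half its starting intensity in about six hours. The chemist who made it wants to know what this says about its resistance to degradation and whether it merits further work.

Assume that cleavage is first order. The intact fraction is then f = exp(−kt), and setting f = 0.5 gives t½ = 0.693/k.

Cleavage needs both an enzyme and a vulnerable site, so approximately k = a × s, where a is the serum's nuclease activity and s is the molecule's susceptibility. Thus t½ = 0.693/(a × s). Because a can vary more than tenfold among human sera, the same molecule could land on either side of a 24-hour threshold.

To cancel a, incubate a clinically validated aptamer under identical conditions:

R = t½(candidate)/t½(benchmark) ≈ s(benchmark)/s(candidate).

Pegaptanib's oligonucleotide is suitable when matched for PEG and end protection. Cancellation is only approximate, so check it by reporting R separately for at least three sera that have not been heat-inactivated.

When a is large, decay finishes early, so sample at zero and from five minutes through 24 hours. When a is small, neither band fades, and ranking requires a harsher serum.

Provisionally, R ≥ 1 in reactive serum supports development, given retained binding and adequate lifetime in ordinary sera.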